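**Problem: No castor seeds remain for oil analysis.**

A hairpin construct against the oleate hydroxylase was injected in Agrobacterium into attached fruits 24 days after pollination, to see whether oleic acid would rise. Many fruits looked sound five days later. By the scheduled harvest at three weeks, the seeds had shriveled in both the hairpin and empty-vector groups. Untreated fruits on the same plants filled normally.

The telling detail is the injection age of 24 days. Castor seeds injected at 20–30 days rarely last another 20, although many look fine at first. The loss of the empty-vector group also points to the procedure rather than the hairpin.

**Remedy:** Repeat at about 40 days after pollination. Seeds then withstand injection better, and oil production is at its height. Much later, too little new oil is made to show a clear effect. Open a spare fruit first to check that the endosperm is well formed and not drying.

Keep the suspension at an optical density of 0.2 and give each seed a second puncture as a vent. These precautions still leave losses of 50–60%, so six survivors call for at least fifteen fruits per group, and more if some fail to express. Do not count on a lighter touch to save younger seeds, as that remains untested.

**If losses stay near total:** The best age is not established across cultivars. Inject batches at 35, 40 and 45 days, score them 20 days later, and adopt the youngest with enough expressing survivors.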